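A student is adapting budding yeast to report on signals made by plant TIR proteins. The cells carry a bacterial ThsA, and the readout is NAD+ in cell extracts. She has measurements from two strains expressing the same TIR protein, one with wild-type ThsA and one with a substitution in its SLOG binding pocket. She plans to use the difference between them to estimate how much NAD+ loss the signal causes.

Start from what consumes the NAD+. As a simple model at fixed substrate concentration, write ThsA activity as E × (b + s), where E is enzyme abundance, b is resting activity and s is the activity added by signal.

At equal abundance, wild type minus mutant gives E × [(b_wt − b_mut) + (s_wt − s_mut)]. This isolates the wild-type response when s_mut is zero and the resting activities match. Two strains cannot establish either condition.

The resting term matters most, because the SLOG domain apparently also holds the enzyme off. Damaging it can raise b_mut, shrinking or even reversing the difference. Bacillus cereus pocket mutants can be autoactive in leaves, although yeast needs its own test.

To separate the terms, express each ThsA alone, with active producer and with catalytically dead producer. Check protein levels, and include empty vector and catalytically dead ThsA. Lower NAD+ with mutant alone than with wild type alone indicates autoactivity. Accept the mutant as signal-blind only if its baseline activity is not raised and producer adds nothing. Because depletion bottoms out, lower expression before interpreting readings near the assay floor.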